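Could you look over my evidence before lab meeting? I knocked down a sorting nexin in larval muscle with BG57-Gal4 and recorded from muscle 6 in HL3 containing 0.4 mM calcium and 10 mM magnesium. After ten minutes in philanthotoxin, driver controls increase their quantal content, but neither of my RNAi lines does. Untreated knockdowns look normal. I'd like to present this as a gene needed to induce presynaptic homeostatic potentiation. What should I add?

Rerun knockdowns and controls, with and without toxin, at 1.5 mM calcium. A total block at 0.4 mM can vanish there. Your muscle driver and healthy baseline don't exclude this, because a muscle defect can leave induction intact while making expression depend on calcium.

Stay at 10 mM magnesium and use two-electrode voltage clamp to avoid nonlinear summation. For each muscle, divide mean evoked by mean miniature amplitude, then compare treatments within genotype. Halved minis call for doubled quantal content. Check untreated release again as well.

If the knockdowns compensate, find the transition using 0.5, 0.7 and 1.0 mM. Then give toxin at 0.3 mM and record immediately after moving to 1.5 mM. Full compensation argues for normal induction. Back that up in a GluRIIA background, where induction is chronic, by recording at both concentrations.

Some genes fail at every concentration, which shows a requirement across that range but leaves the stage unresolved. For lab meeting, say: "Potentiation is absent at 0.4 mM calcium. Induction and the requirement at physiological calcium are untested."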